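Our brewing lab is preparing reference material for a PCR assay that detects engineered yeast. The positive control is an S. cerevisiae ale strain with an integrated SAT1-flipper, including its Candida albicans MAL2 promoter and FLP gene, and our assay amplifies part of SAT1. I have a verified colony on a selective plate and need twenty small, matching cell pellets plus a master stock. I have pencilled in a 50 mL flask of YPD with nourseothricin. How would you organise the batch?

A selective flask is the standard way to bulk up marked yeast, but S. cerevisiae carrying this particular cassette grows poorly in nourseothricin broth, so it may leave you short of cells. The MAL2 promoter is leaky in this species, and unintended FLP excision is the probable, unproven cause. A drug-free flask could fill with cells lacking the very SAT1 target you want to detect. Raise the batch on selective agar, where these cells do grow.

1. Streak your clone and the unmodified ale strain on YPD plates at 10 and 75 µg/mL nourseothricin. Incubate at 28–30 °C for two or three days, then choose a dose that gives healthy transformant colonies and no parental growth.
2. From one colony, lay down a patch roughly 2 × 2 cm on the same medium and give it one to two days. Use it to seed as many further selective patches as your pellets require.
3. Scrape a portion straight into 15% glycerol and keep it at −80 °C as the master stock. Start future batches by reviving it on selective agar.
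4. Pool the remaining cells in sterile water and mix thoroughly. Reserve a sample for checks, then dispense equal volumes, spin and freeze.
5. Verify both cassette junctions. Add a reaction with flanking primers to detect the short excision product, since junction bands do not exclude a mixture. Ale strains often have extra chromosome copies, so work out the size expected from any unmodified allele too.
6. Disperse clumps and plate equal volumes of a suitable dilution with and without drug. Estimated retention is the count with drug divided by the count without it.

The poor liquid growth is known only qualitatively, from W303 strains, so its severity in your ale strain is uncertain. You can check with small tubes with and without drug while the plates grow. If some step demands liquid, keep it brief and drug-free, and regard those cells as potentially mixed.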